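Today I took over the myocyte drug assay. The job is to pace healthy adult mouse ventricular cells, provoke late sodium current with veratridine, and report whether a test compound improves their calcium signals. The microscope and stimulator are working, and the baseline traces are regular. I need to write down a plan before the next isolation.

What I need above all is a disturbance that the cell can recover from. My instinct is to look up veratridine's potency at the channel, but those micromolar values come from cells with fixed voltage and dialyzed sodium. Mine can carry extra sodium from one beat into the next and gain calcium as a result. I could easily use a hundred times too much and lose them to hypercontracture.

So my first solution will be 20 nmol/L, with pacing at 1 Hz, and I expect stray transients within minutes. I will weaken it if cells start bunching up and strengthen it a little if nothing happens. The basis for that value is narrow, so I must see cells survive a full rehearsal.

Each cell then gets baseline, veratridine, veratridine with compound, and veratridine again, for over two minutes apiece. I will record each final 50 seconds whole and score peaks against the stimulus log. My result is 1 − (mean stray count with compound added)/(mean in veratridine alone), and I will trust it only if the strays come back.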